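A strict requirement can remove real cases simply because they are of a kind that cannot meet it.

Food microbiologists fingerprint Listeria innocua with two DNA-cutting enzymes. Certain persistent clones give no pattern with one of them, perhaps because their DNA is methylated. A rule demanding two patterns drops those clones and understates how long strains survive in a factory.

Cell biologists who score mammary progenitors by visible growth in gel overlook those that make tiny clones. Wells that look empty can yield colonies when replated. Both fields recover their missing cases by keeping the rejects and judging them another way.

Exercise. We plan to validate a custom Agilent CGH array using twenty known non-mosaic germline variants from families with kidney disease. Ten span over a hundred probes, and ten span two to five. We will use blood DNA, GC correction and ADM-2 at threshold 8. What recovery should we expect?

Solution. One pass mark is being applied to unlike positives, so failures should cluster among those least able to earn points. The score is roughly the absolute mean log2 ratio times the square root of probe count, divided by noise. The long variants, like large organoids or fully typeable strains, should all pass. Many short ones will probably fail, since they often barely exceed 6, and we might wrongly blame the probes. Meanwhile, extended shallow artifacts can still pass 8.

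In routine use, this threshold can cost half the true calls for little extra precision. Use 6 and allow two probes. For the second judgement, require a third of the probes (two for three-probe calls) to reach +0.5 in gains or −0.8 in losses, and examine each profile visually.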